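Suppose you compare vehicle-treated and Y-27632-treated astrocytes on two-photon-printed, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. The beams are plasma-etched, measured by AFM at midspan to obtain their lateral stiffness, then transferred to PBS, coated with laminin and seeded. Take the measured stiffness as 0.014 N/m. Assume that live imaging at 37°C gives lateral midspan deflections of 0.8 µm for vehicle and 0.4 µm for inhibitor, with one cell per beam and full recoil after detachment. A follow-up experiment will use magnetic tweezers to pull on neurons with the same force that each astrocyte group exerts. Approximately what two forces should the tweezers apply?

Multiplying stiffness by deflection gives 11 and 5.6 nN. That assumes the beams are elastic, respond linearly out to 0.8 µm, and are as stiff in culture as during calibration. Full recoil supports the first assumption, but the other two depend on where the stiffness comes from.

For pure lateral bending of a double-clamped beam, k = 16Ehw³/L³, so 0.014 N/m implies a modulus near 380 MPa. From memory, IP-PDMS is around 15 MPa, which would give only 0.0006 N/m. If that figure is about right, something other than bending of the ordinary polymer supplies most of your measured stiffness.

One candidate is tension from shrinkage during printing and etching. A taut beam has a stiffness of about 4T/L, so roughly 0.25 µN, or 1% strain, would suffice. That response would be nearly linear, but very sensitive to the environment. Swelling or thermal expansion of just half a percent in warm medium would remove about half the tension, and the cells would be exerting much less force than you calculate.

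The other candidate is plasma stiffening, such as a glassy skin. If bending then dominates, deflections comparable to the 0.7 µm width also stretch the beam. For a uniform section, force rises by a factor of about 1 + 0.7(δ/w)², giving roughly 21 and 7 nN, although a skin would reduce that correction and might itself change in water. These mechanisms can push the answer in opposite directions, and both allow full recoil. Even the twofold ratio is not assured.

Setting the tweezers to 11 and 5.6 nN therefore carries a substantial risk of missing the astrocyte forces by twofold or more, and these data do not fix a replacement pair. Measure lateral force against deflection on laminin-coated beams in medium at 37°C, after a matching soak, and apply the forces you read at 0.8 and 0.4 µm.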